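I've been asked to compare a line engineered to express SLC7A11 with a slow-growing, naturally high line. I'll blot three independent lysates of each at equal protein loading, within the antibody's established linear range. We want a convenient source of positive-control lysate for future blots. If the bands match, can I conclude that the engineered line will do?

Saturation could make unequal bands look alike, but I'll be within the linear range.

What gives me pause is equating an added component with a native one by amount, since anything that must share a limited partner may accomplish less than expected. In guanidine synthesis, an amine gives less product when the base captures the intermediate it needs. Similarly, added SLC7A11 tends to give less cystine uptake per unit of protein, probably because other transporters hold the SLC3A2 that takes it to the surface. Matching activity would require uptake measurements and probably a stronger band.

That shortfall may well exist in these cells, but we only want their lysate. A blot control needs detectable protein, and a denatured molecule supplies that whether or not it ever carried cystine. If the bands match, I'll conclude that the engineered line is a suitable source, and freeze the lysate in aliquots.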